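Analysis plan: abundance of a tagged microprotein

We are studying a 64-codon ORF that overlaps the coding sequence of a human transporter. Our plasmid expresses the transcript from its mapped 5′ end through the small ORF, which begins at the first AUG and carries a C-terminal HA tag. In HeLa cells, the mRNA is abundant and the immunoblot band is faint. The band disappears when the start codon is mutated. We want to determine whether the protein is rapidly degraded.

The usual first step is a proteasome inhibitor test, and we will take it. Missing upstream sequence would be a concern for an internal ORF trimmed to its Kozak context, whose start ribosomes may skip. Restoring that sequence can help plasmid expression despite added AUGs, although it may help less with delivered mRNA and hinder in extracts. Our construct already contains the whole native leader, so nothing needs restoring. We will compare four hours of MG132 with vehicle, normalize to total protein, and estimate half-life by cycloheximide chase if the signal permits.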